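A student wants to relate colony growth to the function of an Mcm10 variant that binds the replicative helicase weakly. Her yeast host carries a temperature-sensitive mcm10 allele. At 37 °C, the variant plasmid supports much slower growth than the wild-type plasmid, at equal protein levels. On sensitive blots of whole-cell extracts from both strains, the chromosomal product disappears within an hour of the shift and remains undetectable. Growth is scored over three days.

A hasty verdict of competition would wrongly excuse this variant. The binding equilibrium shows why.

Let P be free partner, M free variant and R free resident protein, with dissociation constants Km and Kr. The two complexes have concentrations PM/Km and PR/Kr. Dividing the first by their sum gives the variant's share of bound partner:

share = (M/Km)/(M/Km + R/Kr).

When an inactivated resident persists and still binds, R/Kr can dominate. A large Km then costs the variant much of its share, and a fair test requires depleting or deleting the resident. Reports of such bias are mixed, so it needs checking for each protein.

Here the blots supply that check. R is effectively zero for nearly the whole experiment, so the share becomes (M/Km)/(M/Km) = 1. No resident subunits remain to hide defects in mixed assemblies, either. Weak binding may still reduce the total amount of complex, but that is a property of the variant.

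She should compare growth with the wild-type control across independent transformants, as usual, and report reduced function at 37 °C.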